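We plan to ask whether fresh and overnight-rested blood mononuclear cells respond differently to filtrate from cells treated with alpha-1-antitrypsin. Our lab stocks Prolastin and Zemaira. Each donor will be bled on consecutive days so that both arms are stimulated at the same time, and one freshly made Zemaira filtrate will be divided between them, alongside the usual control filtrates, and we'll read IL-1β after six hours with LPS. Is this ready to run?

Two brands on one shelf made me pause, since supposedly equivalent reagents can differ in unlisted ways that pass for biology. Oxidase reagents from different makers, for instance, can inexplicably disagree about the same bacterium.

With antitrypsin, suppression of LPS-induced IL-1β tracks the free Cys232 thiol. Zemaira, purified with a reducing step, is rich in it, while Prolastin has little and does little, opposite to the ranking with ATP. Anyone carrying an effect size between them should measure thiols first.

But that trouble requires the material to change across the comparison, and both your arms draw on one tube of filtrate. Product, lot and thiol state are identical, so they cannot explain a difference between fresh and rested cells. Run it as written, and analyse the results paired by donor.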